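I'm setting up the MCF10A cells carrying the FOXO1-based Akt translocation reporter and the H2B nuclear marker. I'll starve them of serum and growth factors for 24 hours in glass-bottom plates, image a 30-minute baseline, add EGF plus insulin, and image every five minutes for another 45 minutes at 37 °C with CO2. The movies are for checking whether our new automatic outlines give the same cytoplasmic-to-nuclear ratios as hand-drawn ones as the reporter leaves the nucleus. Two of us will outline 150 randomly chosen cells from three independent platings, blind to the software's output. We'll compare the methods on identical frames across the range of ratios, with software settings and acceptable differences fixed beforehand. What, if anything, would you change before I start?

These movies have to show whether two ways of outlining the same cells give the same ratio. They therefore need a good spread of ratios and realistic images, while the exact strength of Akt signalling matters much less.

After 24 hours without serum and growth factors, the reporter should be mostly nuclear. Some cells may round up or retain Akt activity, but both methods will face the same cells. The dim cytoplasm at this stage will make boundaries hard to see, which is a fair part of the test.

Adding EGF and insulin should send the reporter into the cytoplasm over minutes to tens of minutes. Five-minute sampling could miss the midpoint in a fast cell, but 150 cells with differing responses should supply intermediate values. As the nucleus empties, its edge could vanish in the reporter channel, yet H2B stays on chromatin and continues to mark it. Reporter will also spread into thin ruffles, where the outlines may differ, and that is a disagreement the comparison ought to capture.

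The fluorescence then becomes pixel values, with some bleaching, background and possible focus drift after the addition. These could distort a biological time course, but identical frames give both methods the same input. From pixels to outlines, the main dangers are choosing easy cells, copying the software and tuning it to match. Random selection, blinding and fixed settings address those, and having two people draw gives a sense of human variation. Finally, the outlines become ratios, where comparing across the range against preset limits should expose a bias confined to one end.

I would run this as written, with no changes. I am confident that the design can answer the question for these cells under these imaging conditions, though whether the software actually meets the limits is something only the comparison itself will show.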